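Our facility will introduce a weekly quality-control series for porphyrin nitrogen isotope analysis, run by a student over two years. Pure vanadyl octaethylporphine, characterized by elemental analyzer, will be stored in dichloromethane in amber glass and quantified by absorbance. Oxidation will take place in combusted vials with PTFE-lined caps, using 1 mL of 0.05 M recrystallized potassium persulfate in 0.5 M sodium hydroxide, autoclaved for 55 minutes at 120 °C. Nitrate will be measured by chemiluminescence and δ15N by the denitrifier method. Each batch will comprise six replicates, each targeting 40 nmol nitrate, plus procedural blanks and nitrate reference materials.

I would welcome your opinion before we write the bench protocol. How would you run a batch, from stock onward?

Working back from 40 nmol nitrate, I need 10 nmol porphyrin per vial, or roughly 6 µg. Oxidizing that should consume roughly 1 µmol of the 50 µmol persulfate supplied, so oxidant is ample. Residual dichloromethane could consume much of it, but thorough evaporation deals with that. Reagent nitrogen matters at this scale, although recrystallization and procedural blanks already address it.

Evaporation leaves a water-insoluble deposit, so does it need help before this reagent can digest it? Spread over a square centimeter, 6 µg is only about 50 nm thick, which is very little solid for a hot, fiftyfold excess of oxidant to work through. The digest should also stay strongly alkaline. Decomposing 50 µmol of persulfate consumes about 100 µmol of hydroxide, which could exhaust a weakly basic recipe, but this one supplies 500 µmol. Insolubility alone is therefore a poor reason to assume a low yield. Ultraviolet pretreatment would add hours of handling and another source of blank every week, whereas chemiluminescence will test direct conversion in the very first batch.

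I would warm the stock to room temperature, check its absorbance, and dry six 10 nmol aliquots completely, alongside solvent blanks. Then I would add 1 mL of fresh reagent, cap and autoclave without pretreatment, and measure nitrate and blank-corrected δ15N against the references. I expect near-complete conversion of this pure standard, but would confirm that, and agreement with the elemental analyzer value, before fixing the protocol.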